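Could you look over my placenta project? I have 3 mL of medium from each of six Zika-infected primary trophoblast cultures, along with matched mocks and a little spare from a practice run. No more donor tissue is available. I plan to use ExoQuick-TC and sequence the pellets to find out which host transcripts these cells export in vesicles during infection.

Remove the virions first, because they would coprecipitate, and filtering reads cannot restore wasted depth. Supplement all clarified media, including mocks, with 1 U/mL RNase A and no detergent. Then hold them at 56°C for an hour. Flavivirus particles break more readily than vesicles, exposing RNA that heat alone would partly leave behind. Centrifuge for 15 minutes at 3,000 × g and 4°C, then precipitate the supernatant. Support comes from West Nile virus, so use your spare medium to confirm negative plaque and RT-PCR results and intact vesicles, keeping normal containment meanwhile.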